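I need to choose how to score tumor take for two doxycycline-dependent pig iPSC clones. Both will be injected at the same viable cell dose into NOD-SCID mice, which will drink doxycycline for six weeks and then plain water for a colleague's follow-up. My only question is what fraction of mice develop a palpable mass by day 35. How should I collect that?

Unequal inocula would be the obvious objection, but the viable doses are matched.

What catches my eye is that dependent cells will lose their support partway through. Tissue can recede when that happens, and these grafts can halve in diameter within a week, probably because they still need their transgenes. Anyone judging them long afterwards risks a false negative.

For that to mislead me, though, the loss must come before my observation. My last reading is on day 35, and the water changes on day 42. Later shrinkage cannot alter a take already recorded.

Ordinary scoring will do. I will palpate twice weekly and on day 35, blind to clone, confirm masses with calipers, and report the fraction positive, leaving the dosing schedule alone.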